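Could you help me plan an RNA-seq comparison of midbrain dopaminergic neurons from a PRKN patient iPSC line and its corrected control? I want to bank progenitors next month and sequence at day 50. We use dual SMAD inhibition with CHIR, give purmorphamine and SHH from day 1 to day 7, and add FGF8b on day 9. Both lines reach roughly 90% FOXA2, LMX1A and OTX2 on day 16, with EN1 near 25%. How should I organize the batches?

Settle the patterning before you bank. With EN1 in only a quarter of the progenitors, your sequencing could largely describe cells lacking the identity you want. Stopping purmorphamine on day 7 is a plausible cause. Continued exposure can raise EN1 substantially even when your other three markers have already leveled off.

First, differentiate each line at least three times, comparing your schedule against 2 µM purmorphamine on days 1 to 16. Change nothing else, including harvest day. Support for this effect is still slim, so test both genotypes.

Second, count EN1/LMX1A double-positive cells over total nuclei. Pick one schedule that reliably scores well in both lines, with FOXA2 preserved, OTX2 co-expressed, and little GBX2 or KROX20. If neither does, revisit CHIR and FGF8b.

Third, mature a pilot batch and confirm that its TH-positive neurons keep EN1 and FOXA2.

Then bank several independent differentiations, growing patient and control side by side. Balance genotypes across library preparations, treat each differentiation as the replicate, and record its double-positive fraction to help interpret expression differences.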